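Can a result go up when the thing being measured hasn't?

Chemists can detect chlorine by reacting it with lead-bearing ions. Phosphorus removes many of those ions while lowering the chlorine signal proportionally less, probably because the products still react. Express the signal relative to the original ions remaining, and chlorine appears to increase.

Biologists screening for proteins that bind each other divide their signal by a measure of protein abundance. Because background needn't keep pace with that measure, scarce non-binders can climb the rankings. Each calculation trusts two quantities to move in step when they don't.

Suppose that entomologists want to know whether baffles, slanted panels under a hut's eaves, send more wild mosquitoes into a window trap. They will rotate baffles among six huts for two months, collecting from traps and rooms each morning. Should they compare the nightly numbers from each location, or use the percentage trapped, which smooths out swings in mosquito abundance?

The percentage uses total catch to correct for abundance, much as those laboratories use ions or protein levels. Yet baffles can lower that total themselves, possibly by making entry harder. With fewer mosquitoes in the room, the trap's share can jump twenty points although it catches no more.

Findings differ among research groups, so the team should check by comparing numbers. No recalibration is required, just separate estimates of the change in trap, room and total catches, with uncertainty, allowing for hut, sleeper and date. Only if the trap gains while the total holds or grows should they suggest that mosquitoes were redirected.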